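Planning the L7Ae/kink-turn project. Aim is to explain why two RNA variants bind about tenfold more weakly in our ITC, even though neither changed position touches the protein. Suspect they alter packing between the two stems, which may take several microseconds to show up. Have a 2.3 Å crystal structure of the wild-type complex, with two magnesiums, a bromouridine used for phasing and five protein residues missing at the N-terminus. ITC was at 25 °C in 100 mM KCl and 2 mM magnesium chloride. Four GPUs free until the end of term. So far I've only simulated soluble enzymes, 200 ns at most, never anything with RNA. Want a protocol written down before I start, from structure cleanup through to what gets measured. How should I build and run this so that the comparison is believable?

Simulate all three RNAs both free and bound. The variants may favour an unkinked free state, and tenfold is only 1.4 kcal/mol, so the complexes could look identical.

- Revert bromouridine to uridine, keep both magnesiums, and match your ITC construct. Cap the truncated N-terminus unless the missing residues could reach the RNA. Build both variants from this model.
- Use ff14SB, OL3 and SPC/E with matching Li-Merz ions, neutralized, plus 100 mM KCl. OPC water can disrupt RNA folds rich in 2'-OH contacts over microseconds, which could mimic a variant's effect.
- Allow 15 Å padding, or 20 Å for free RNA. Keep magnesium placement identical, since it barely exchanges.
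- Minimize, heat to 298 K, and release restraints over 10 ns. Repartition hydrogen masses for 4 fs steps.
- Run three 1 µs replicas per complex and four 3 µs replicas per free RNA. That totals 45 µs, about six weeks at 300 ns/day per GPU, so benchmark first.
- Measure interstem angle, A-minor contacts, sheared G·A pairs, cross-stem 2'-OH hydrogen bonds and protein contacts, with errors across replicas.

Start with the wild-type complex to check that the signature hydrogen bonds and interface survive the whole run. The best water model depends on the system, so repeat the wild type with ff19SB and OPC as a check. Believe differences that exceed replica scatter, and if unkinking is rare, switch to umbrella sampling along the interstem angle. A magnesium titration of the free RNAs by FRET or gel mobility would test the explanation independently.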